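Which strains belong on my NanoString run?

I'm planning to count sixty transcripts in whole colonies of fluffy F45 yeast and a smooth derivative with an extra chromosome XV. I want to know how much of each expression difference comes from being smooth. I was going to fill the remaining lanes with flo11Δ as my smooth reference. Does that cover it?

Give cis3Δ some lanes too. In bulk RNA from four-day F45 colonies on YPD, flo11Δ shifts expression much more than cis3Δ, although both are smooth. Expect the same with probe counting, where flo11Δ alone would credit smoothness with too much.

Grow everything together, checking that cis3Δ is smooth and retains most FLO11 expression. Compare fold changes against the parent. Similar shifts in all smooth strains are candidate smoothness effects, while those matched only by flo11Δ are reproduced by FLO11 deletion. Although cis3Δ might miss effects of internal packing, base your estimate for visible smoothness on it.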